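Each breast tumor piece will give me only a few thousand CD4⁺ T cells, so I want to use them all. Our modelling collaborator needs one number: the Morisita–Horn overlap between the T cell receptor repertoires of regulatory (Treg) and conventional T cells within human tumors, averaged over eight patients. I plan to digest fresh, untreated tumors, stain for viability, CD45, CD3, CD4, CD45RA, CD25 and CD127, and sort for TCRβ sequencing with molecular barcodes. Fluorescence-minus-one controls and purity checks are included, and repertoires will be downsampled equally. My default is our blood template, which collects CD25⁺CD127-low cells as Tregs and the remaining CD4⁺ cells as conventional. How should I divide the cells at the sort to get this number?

The sequencing will tell me which TCRβ sequences landed in each tube, and at what frequency. Morisita–Horn is dominated by abundant clones, so one expanded clone split between tubes can produce substantial overlap, whether or not any of its cells are really Tregs.

Molecular barcodes limit amplification bias, and equal downsampling makes depth comparable. A few thousand cells will miss rare clones, but those carry little weight in this index. The bigger question is whether my gates mean the same thing in tumor as in blood.

In blood, most conventional cells are resting, so CD25⁺CD127-low identifies Tregs fairly well. In a tumor, antigen-stimulated conventional cells can raise CD25 and lose CD127, and these are likely to be the expanded clones. Their activated members would enter my Treg tube while their sisters entered the conventional tube. Tregs with dimmer CD25 would cross the other way, because the template calls everything left over conventional. Both errors should inflate overlap, and averaging eight patients won't remove a shared bias. Fluorescence-minus-one controls only locate background, and purity checks only confirm that cells match my gates.

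Would FOXP3 settle it? Fixation risks my scarce RNA, and activated human conventional cells can express FOXP3 too. With my panel, the best distinction is CD25 intensity, since CD45RA⁻ effector Tregs are usually brightest, while activated conventional cells concentrate in the intermediate range. CD127 loss alone shouldn't exclude a cell from the conventional pool, as that would remove many tumor-reactive effectors.

Leaving a gap costs cells and could hide real sharing among intermediate cells. But forcing those cells into either tube builds an unknown error into the only number I deliver. Collecting them separately keeps their sequences available, although it cannot establish their lineage.

I will replace the blood template with a three-way sort of live CD45⁺CD3⁺CD4⁺ cells. CD45RA⁻CD25-bright CD127-low cells will be Tregs, CD25-negative cells will be conventional regardless of CD127, and everything else will go into a third tube, with the same gating rules for all patients. I will report the mean overlap between the first two fractions, defined as such, and sequence the third separately to check how much the number moves when it is added to either side.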